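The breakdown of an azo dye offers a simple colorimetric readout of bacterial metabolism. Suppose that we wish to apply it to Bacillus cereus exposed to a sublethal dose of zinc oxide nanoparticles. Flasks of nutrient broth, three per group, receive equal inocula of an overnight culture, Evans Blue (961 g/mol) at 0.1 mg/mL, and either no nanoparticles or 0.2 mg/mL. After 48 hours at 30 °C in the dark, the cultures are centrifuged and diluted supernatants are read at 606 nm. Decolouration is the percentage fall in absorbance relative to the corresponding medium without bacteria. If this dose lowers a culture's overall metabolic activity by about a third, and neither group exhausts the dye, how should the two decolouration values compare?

Dye decolouration assays were developed largely for bacteria in simple liquid media and textile effluents. They rely on cells tolerating the dye, on colour loss reflecting cellular reduction of the azo bonds, and on nothing else removing colour unequally between groups. B. cereus can reduce azo dyes, particularly as a dense culture depletes its oxygen, so the questions concern this dye concentration and the added solid.

The dye or its aromatic amine products could inhibit the cells. However, 0.1 mg/mL is only about 0.1 mM, an ordinary concentration for such assays, and complete cleavage would release at most about 0.3 mM of amines. The large, heavily sulfonated dye also crosses membranes poorly. Both groups receive the same amount, so to overturn the comparison it would have to harm the untreated cells selectively, by something approaching a third. That is unlikely. Mild product inhibition would at most narrow the gap slightly.

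Zinc oxide departs from the usual clear medium because it can adsorb the anionic dye and carry it into the pellet. Here, though, each culture is compared with its corresponding uninoculated medium, so the treated group's reference contains the same particles and undergoes similar adsorption. Cells may alter that binding somewhat, but the capacity of 0.2 mg/mL of particles is roughly a few percent to a tenth of the dye, and only a change in that share escapes correction. Centrifugation removes most scattering material, and darkness excludes photocatalysis.

The nanoparticle cultures should therefore show lower decolouration, at roughly two thirds of the untreated value. For example, 45% without nanoparticles would correspond to about 30% with them. The ratio need not be exact, since the endpoint integrates growth and reduction over 48 hours, and the gap will narrow somewhat if reduction slows as dye is consumed.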